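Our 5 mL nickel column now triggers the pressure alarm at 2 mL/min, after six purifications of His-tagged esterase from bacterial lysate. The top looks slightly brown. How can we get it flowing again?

The top is most likely clogged with cell debris, lipid and DNA, which cleaning usually fixes. First, run the system at 2 mL/min without the column. If the pressure stays high, check the inline filter and tubing. Also check that the alarm limit is right for this column.

If the column is responsible, wash with five column volumes of water, then strip the nickel with five of 50 mM EDTA in 20 mM phosphate, 500 mM NaCl, pH 7.4, and rinse with water. Stripping first prevents nickel hydroxide from precipitating. Run 1 M NaOH at about 0.5 mL/min for one to two hours, in reverse if the manufacturer allows, with the outlet going straight to waste. For Ni-NTA agarose, use 0.5 M for 30 minutes. Wash with buffer until neutral, then water.

If the pressure remains high, try five to ten volumes of 30% isopropanol, slowly, to remove lipid. Rinse with water, recharge with half a volume of 100 mM nickel sulfate, rinse again and equilibrate. If it still won't flow, replace it.

The brown could also be nickel reduced by DTT, which stripping and recharging usually clears. Use 0.5 mM TCEP if you need a reductant. Next time, treat the lysate with DNase and magnesium, spin at 20,000 g or more for 30 minutes, and filter at 0.45 µm just before loading.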